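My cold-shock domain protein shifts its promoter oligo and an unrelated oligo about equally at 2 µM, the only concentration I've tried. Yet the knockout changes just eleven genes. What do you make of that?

The two results don't conflict. At 2 µM you may be saturating both oligos, which would hide even a large difference in affinity, so you can't yet call the protein nonspecific.

Cold-shock domains also mainly bind single-stranded DNA and RNA, often with modest sequence preference. A duplex promoter may be the wrong substrate, and your shifts could even come from unannealed strands. The short gene list could reflect effects on a few sensitive RNAs, cover from paralogs, or growth conditions in which the protein is barely needed.

I'd proceed in this order:

1. Titrate both oligos from about 1 nM to 5 µM protein in threefold steps, with probe at or below 1 nM. Separated curves would reveal a preference. Confirm it by competing with graded doses of each unlabeled oligo at a subsaturating protein concentration, since at 100-fold excess even a much weaker competitor can erase the shift.
2. Compare apparent Kd values for gel-purified duplex, each single strand, and RNA from the 5′ untranslated region of an affected gene, with scrambled controls of matched length and composition. One strand may bind far more tightly than its complement, so testing only one could miss the target. Leave out heparin and carrier RNA at first, since they may compete away real binding.
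3. If everything binds similarly, look for selectivity in cells using CLIP or RNA immunoprecipitation, or ChIP if you have independent evidence of promoter binding.

Check too that complementation restores the eleven genes and whether several share an operon or regulator, since they may represent only one or two direct effects.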